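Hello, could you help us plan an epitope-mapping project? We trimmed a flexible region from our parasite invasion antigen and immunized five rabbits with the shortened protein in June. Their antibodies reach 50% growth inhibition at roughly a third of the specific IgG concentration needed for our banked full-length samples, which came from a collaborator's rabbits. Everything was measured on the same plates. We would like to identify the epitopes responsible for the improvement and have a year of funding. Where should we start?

Start by establishing that trimming caused the improvement. Rabbits immunized in separate cohorts can differ two- to threefold in potency per microgram with no change of vaccine, and shared plates leave that difference intact. This is thinly documented, but you could spend your year mapping a cohort difference.

1. Randomize a single batch of rabbits to shortened protein, full-length protein on your collaborator's regimen, or negative control. Immunize them together and match the interval to bleeding.

2. Set the group size, n, so that t × s × √(2/n) is well below the log of the smallest ratio worth mapping. Here t is Student's critical value and s is the between-rabbit standard deviation of log EC50, the half-inhibitory concentration.

3. Measure specific IgG against one tag-free antigen, titrate on balanced plates, and fit each rabbit's EC50.

4. Keep the banked samples separate. Changes from their original values suggest drift or storage damage. If they are stable but differ from the fresh full-length group, suspect cohort or lot.

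5. Proceed to mapping if the concurrent groups' geometric mean ratio and confidence interval support an advantage, and map those concurrent sera.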